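How far can I trust a number away from home? I've been reading that programs predicting membrane-spanning helices can score well on mixed benchmarks yet badly within one protein family. Probably a single weakness recurs across the similar sequences, though the particular failures are unexplained.

Likewise, a dose of the oxidant diamide that only delays Bacillus subtilis in broth can prevent every colony on agar. A crowded liquid probably uses the chemical up, while isolated cells face a constant supply. In both cases, the number predicts behaviour typical of wherever it was obtained.

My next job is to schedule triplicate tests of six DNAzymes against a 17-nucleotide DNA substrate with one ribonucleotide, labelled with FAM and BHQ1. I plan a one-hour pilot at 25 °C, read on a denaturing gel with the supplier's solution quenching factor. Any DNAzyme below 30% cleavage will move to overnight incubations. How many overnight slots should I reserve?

My cutoff depends on a factor from outside the conditions of measurement, which will make gel bands seem to behave like dissolved probe. Solution is my benchmark or broth, and the gel is my family or agar. If intact substrate is brighter there than assumed, I'll exaggerate what remains and send good DNAzymes overnight, where their differences could vanish at completion.

There is specific reason to suspect this. Denaturing electrophoresis can largely disable BHQ1, probably chemically, so that an intact RNA probe glows more than half as strongly as its product. My substrate may differ.

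I'll therefore book after adding equimolar intact and fully cleaved standards to the pilot. Their product-to-intact intensity ratio, scanned unstained, gives f. I'll convert product and substrate bands using P/(P + f × S), then reserve three overnight slots for each DNAzyme still below 30%.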